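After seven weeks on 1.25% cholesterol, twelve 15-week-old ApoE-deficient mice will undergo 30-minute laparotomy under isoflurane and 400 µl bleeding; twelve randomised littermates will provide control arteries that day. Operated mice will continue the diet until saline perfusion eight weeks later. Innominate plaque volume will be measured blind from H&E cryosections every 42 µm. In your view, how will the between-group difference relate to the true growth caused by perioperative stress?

The difference will overestimate the growth caused by perioperative stress, probably by a large margin, and would appear even if surgery had no effect.

Control arteries are collected at 15 weeks of age, after seven weeks of diet, whereas operated arteries are collected at 23 weeks, after fifteen weeks of diet. Innominate plaques grow rapidly in cholesterol-fed ApoE-deficient mice over this period, and ordinary progression could plausibly multiply their volume. The measured difference therefore combines eight weeks of that progression with any surgical effect. Randomisation and blind measurement cannot separate them.

One might also wonder whether the anaesthetic adds plaque. A single half-hour of isoflurane should contribute very little beside two further months of severe hypercholesterolaemia, and it is arguably part of the perioperative exposure anyway.

Add randomised, unoperated littermates that remain on the diet and are perfused at 23 weeks alongside the operated mice. That comparison estimates the effect of the procedure, while the 15-week group serves as a baseline for normal growth.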